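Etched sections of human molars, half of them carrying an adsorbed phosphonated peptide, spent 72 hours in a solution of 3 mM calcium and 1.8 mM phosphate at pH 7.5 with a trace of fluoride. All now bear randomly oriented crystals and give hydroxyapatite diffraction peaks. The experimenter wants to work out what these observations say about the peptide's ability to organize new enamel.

Write the deposit as M = (g + p)t, where g is the surface-directed growth rate, p is the spontaneous deposition rate, and t is time. The coating mainly affects g, and the directed fraction is g/(g + p). Strong supersaturation probably makes p dominate, leaving both groups disordered even with a capable peptide. Waiting cannot help, because t cancels.

Therefore, reduce p. Repeat in artificial saliva, renewed daily, allowing about six days for slower growth. This explanation is inferred, so check that coated cross-sections develop aligned crystals while uncoated ones gain little.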